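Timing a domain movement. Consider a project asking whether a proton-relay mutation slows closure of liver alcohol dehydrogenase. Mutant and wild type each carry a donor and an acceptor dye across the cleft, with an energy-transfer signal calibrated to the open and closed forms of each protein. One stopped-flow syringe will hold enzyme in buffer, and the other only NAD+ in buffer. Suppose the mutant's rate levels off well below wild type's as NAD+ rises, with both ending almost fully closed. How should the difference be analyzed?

This experiment calls for the ordinary analysis of binding followed by a conformational change. A low plateau is ambiguous when closure is inferred from capture by an added ligand. In horse liver H51Q, for example, a slow step specific to pyrazole trapping mimics a large closure defect, and such assays need chemically different traps. Here the mixture contains only enzyme and coenzyme, and the signal reports the cleft itself. There is no trap to bind, deprotonate or rearrange, so no trap-specific step can contribute.

The procedure is as follows:

1. Bring both proteins to the same temperature, pH and buffer composition.
2. Mix each with a series of NAD+ concentrations spanning the rise and the plateau. Keep NAD+ in at least tenfold excess over sites, so that its concentration stays nearly constant.
3. Average several shots at each concentration and fit the energy-transfer change to an exponential, giving kobs.
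4. For rapid binding followed by closure, fit kobs = kopen + kclose[NAD+]/(Kd + [NAD+]), where Kd describes the initial open complex.
5. Read the plateau as kclose + kopen. Because both proteins end almost fully closed, kopen is small relative to kclose, and the plateau approximates the closing constant.
6. Divide the wild-type closing constant by the mutant's, carrying the fitting errors through to the ratio.

The curve levels off because additional NAD+ increases the fraction of enzyme with coenzyme bound but cannot speed the movement that follows. Once nearly every site is occupied, the dyes report how quickly the open complex becomes the closed one.

Report the lower plateau as slower closure in the labeled mutant, giving both closing constants and their ratio.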